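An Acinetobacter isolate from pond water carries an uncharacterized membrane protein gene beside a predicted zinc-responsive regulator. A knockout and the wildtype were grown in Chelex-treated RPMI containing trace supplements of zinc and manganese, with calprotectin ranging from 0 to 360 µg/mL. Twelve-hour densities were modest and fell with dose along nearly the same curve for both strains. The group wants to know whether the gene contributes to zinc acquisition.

Start from what sets each density. Let W and K be the growth that zinc would allow in wildtype and knockout, and let C be the ceiling imposed by manganese. Roughly,

observed gap = min(W, C) − min(K, C).

An uptake defect means K < W. But calprotectin also captures manganese, and when C drops below K, the gap becomes C − C = 0. Overlapping curves therefore cannot rule out a role for this gene.

Recovering W − K requires lifting C above W while zinc stays scarce. Each 24 kDa heterodimer holds one manganese ion, so 360 µg/mL can remove 15 µM. Hence, repeat the whole dose series with 25 µM MnCl₂ and omit the zinc supplement. Make this the primary comparison, scaling each strain to its calprotectin-free growth in that medium.

The knockout should now trail if uptake is impaired, and catch up in parallel wells given 25 µM zinc. Experimental support is narrow and varies among labs, so test the prediction, and manganese tolerance, on a trial plate.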